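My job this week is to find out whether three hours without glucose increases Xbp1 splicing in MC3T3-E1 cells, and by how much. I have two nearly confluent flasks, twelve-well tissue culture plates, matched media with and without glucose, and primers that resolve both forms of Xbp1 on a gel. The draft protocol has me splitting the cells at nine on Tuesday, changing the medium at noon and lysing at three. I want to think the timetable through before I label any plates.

Nine to three is six hours, and that is the worst interval I could choose. MC3T3-E1 cells splice Xbp1 substantially just from being passaged. The response peaks around 6 hours after plating and falls to baseline by 24 hours. My glucose-fed wells would look stressed with nothing added to them.

At first it seems that having those wells should be enough. But they only show me the background. The spliced fraction tops out at 1, so whatever passaging takes up is no longer available for induction, and glucose withdrawal could look weaker than it is. I can't count on subtraction, because it isn't established that the two responses simply add.

Can I handle the cells differently and keep the single day? EDTA without trypsin gives about the same splicing. Plastic without tissue culture treatment still leaves roughly half. Checking that the cells have attached by noon tells me nothing about recovery, since attachment and spreading are themselves part of the cause. What they need is time, so this is my plan.

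1. At noon on Monday, I will pool the flasks and seed every well from that suspension, on identical plates, sparsely enough to stay subconfluent.
2. I will leave them for 24 hours. Seeding on my way home would be handier, but I can't assume that a shorter overnight rest suffices.
3. At noon on Tuesday, I will lyse a set of untouched wells as my unstressed baseline.
4. I will then wash the remaining wells alike and give them fresh medium with or without glucose.
5. At three, I will lyse both groups together, 27 hours after plating.
6. I will quantify the bands, divide spliced by spliced plus unspliced, and compare starved with fed wells. Each independent repeat will follow the same timetable.

Tuesday's medium change and harvest stay where they were, and the split goes into my calendar for Monday at noon.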